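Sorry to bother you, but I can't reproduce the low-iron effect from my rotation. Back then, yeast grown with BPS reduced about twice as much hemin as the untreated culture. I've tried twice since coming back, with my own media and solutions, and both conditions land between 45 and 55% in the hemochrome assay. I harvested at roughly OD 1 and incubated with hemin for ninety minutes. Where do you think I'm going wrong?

My best bet is that your two cultures no longer differ in iron status, given that the media and solutions are new. Check your rotation numbers if you can. If untreated cells used to give about 25%, your control is probably now iron-limited, or the workup is inflating it. If they gave about 50%, suspect the BPS treatment.

1. The control may be short of iron. Standard yeast nitrogen base supplies only about 1 µM, so the surface reductases can already be partly induced. Check that you used the same base medium as before, and add 20 to 50 µM fresh ferric chloride to the control.
2. The BPS may not be starving the cells. Check that it is bathophenanthroline disulfonate, since the copper chelator bathocuproine is easily picked up instead. A little stock should turn red with ferrous sulfate. Use 100 µM for at least five to six hours of growth.
3. The workup may be setting the value. Compare your pyridine recipe with the rotation one. The usual 40% total-heme reagent makes the ferrous signal climb when put directly on yeast, probably by releasing cell reductants, which could mask your difference. Check for a rising A557 over 15 minutes before adding dithionite. To avoid it, extract with 10% pyridine in 0.2 M NaOH for one to two minutes, spin, and only then bring the supernatant to 20%. Dithionite carryover also raises readings and oxygen lowers them, so wash cuvettes thoroughly, degas the reagent and read promptly.
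4. The assay may have plateaued. By ninety minutes, both cultures could have reduced all the accessible hemin, particularly if it has aggregated. Dissolve it fresh in 0.1 M NaOH, check the final buffer pH, and sample earlier.

Next time, split one starter into untreated, iron-supplemented and BPS cultures. Harvest all three near OD 0.5, since reductase activity varies with growth phase, then wash and match cell numbers. Sample at 0, 15, 30 and 90 minutes alongside cell-free hemin. High time-zero or cell-free readings point to the workup.

The quickest way to separate the causes is a ferric reductase test on those same cells. Give them 1 mM each of ferric chloride and BPS in citrate buffer with glucose at pH 6.5 for 15 minutes, spin, and read at 535 nm. If the BPS-grown cells are much more active, troubleshoot the hemin assay. If not, borrow the lab's medium and BPS and compare them with yours.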